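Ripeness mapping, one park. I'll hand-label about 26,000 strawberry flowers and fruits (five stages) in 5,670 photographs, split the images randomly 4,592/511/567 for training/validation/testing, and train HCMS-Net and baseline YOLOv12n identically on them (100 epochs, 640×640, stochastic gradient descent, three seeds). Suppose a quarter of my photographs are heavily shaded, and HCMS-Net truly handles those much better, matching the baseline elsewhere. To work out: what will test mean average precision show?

A random test set of 567 photographs should contain roughly 2,600 labelled objects and about 140 heavily shaded images. Training will include roughly 1,150 shaded images, so both models encounter shade often, and the test gives a real advantage ample opportunity to appear.

One concern is that this particular split could favour one model by chance, which three training seeds would not reveal. However, the shaded count has a standard deviation of only about ten images, so its share will very probably lie between 21% and 29%. That changes the expected advantage by about a seventh in either direction without reversing it. Both models are also scored on the same photographs, so much of the variation in image difficulty cancels. The remaining noise could obscure a gap of roughly a point, but is unlikely to erase a large improvement across some 650 shaded objects.

The other consideration is dilution, because three quarters of the images offer no advantage. As a rough illustration, a gain of 10 to 20 points in shade would become about 2.5 to 5 points overall. The relationship is not exact, since average precision comes from ranking detections across all images for each stage, and the five stages may be unevenly shaded. For the gain to vanish, though, shaded photographs would have to contain very few of the labelled objects, and nothing here suggests that.

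Test mean average precision should therefore be higher for HCMS-Net than for YOLOv12n, by roughly a quarter of its advantage in shade, plausibly a few points. The overall score will not identify where the gain arose, but scoring shaded and unshaded test images separately should show a large gap in the former and near equality in the latter.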